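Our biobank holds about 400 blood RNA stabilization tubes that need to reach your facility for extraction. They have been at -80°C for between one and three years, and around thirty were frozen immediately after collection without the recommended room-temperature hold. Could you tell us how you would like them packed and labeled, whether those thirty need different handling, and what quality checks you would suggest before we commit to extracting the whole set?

Please send a pilot of about 24 tubes on dry ice first and keep the rest at -80°C. One to three years of storage should be fine, and the thirty are probably usable. I'm assuming PAXgene tubes, so please confirm, as Tempus tubes need a different extraction and depend less on the hold.

For packing and labeling:

- Keep tubes upright in divided cryoboxes, handling them gently because they crack easily when frozen. Seal the boxes in leakproof secondary packaging with absorbent material.
- Use an insulated, vented shipper with at least 72 hours of dry ice, typically 10 kg or more, and a temperature logger.
- Mark it for dry ice (UN1845) and as either Exempt Human Specimen or UN3373, as your shipping officer determines.
- Use unique coded IDs, ideally barcoded, without patient identifiers. Keep sound existing labels, since new ones stick poorly to frozen tubes.
- Email a manifest with ID, box position, tube type, collection date, hold time, any thaws and known infection risks.
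- Agree on a delivery date with us, ship Monday or Tuesday, and split the main set into at least two shipments.

Box and flag the thirty separately, but don't thaw them. Skipping the hold can leave lysis incomplete and reduce yield, so they need at least two hours at room temperature after thawing, just before extraction. An overnight hold is worth testing if yields are low.

For the pilot, choose six tubes from each storage year and six of the thirty, preferably from participants with spares. We suggest checking fluorometric yield, purity, integrity and genomic DNA carryover. Reasonable targets are about 3 µg or more per tube, A260/280 of 1.8 to 2.2 and RIN of at least 7. Run a few through your intended assay too, including globin depletion for RNA-seq.

If those pass, proceed with study groups and the thirty spread across extraction batches. Lower RINs can often still be sequenced using ribosomal and globin depletion.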